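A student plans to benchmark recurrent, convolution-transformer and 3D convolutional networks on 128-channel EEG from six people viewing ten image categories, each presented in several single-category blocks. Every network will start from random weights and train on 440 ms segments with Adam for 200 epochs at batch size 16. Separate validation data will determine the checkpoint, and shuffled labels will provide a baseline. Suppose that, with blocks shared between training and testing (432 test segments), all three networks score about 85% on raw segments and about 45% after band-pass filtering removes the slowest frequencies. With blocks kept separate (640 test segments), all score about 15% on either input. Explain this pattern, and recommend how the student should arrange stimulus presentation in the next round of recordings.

Let's start with what two segments from one block share besides their category: they were recorded at nearly the same time. Electrode gel conducts, but it also hydrates the skin and gradually dries, changing offsets and contact impedance. The cap settles, sweat produces slow potentials, and muscle tension and alertness wander. Each block therefore acquires a signature, and when we share blocks between training and testing, recognising that signature gives away the label.

Filtering removes much of the drift, which explains the fall from 85% to 45%. However, contact noise, muscle activity and alpha power also vary between blocks, and those survive at higher frequencies. Once we hold out whole blocks, neither kind of signature helps, so filtering no longer matters. Shuffling individual segment labels won't expose this problem, because it destroys the link to blocks as well as categories.

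Could random starting weights explain the gap? They might move accuracy by roughly a few points, but we would need 30 to 70 points, in the same direction for three architectures. We can dismiss that.

We should be more careful with the remaining 15%. Against 10% chance, 640 independent segments give a standard error of about 1.2 points, but segments within a block are correlated, so the real uncertainty is larger. A weak category signal is plausible, and permuting labels by whole block would test it.

So the high scores mostly reflect block recognition, and about 15% is our best estimate of category decoding. Next time, we should interleave all ten categories randomly, trial by trial, with equal numbers in every run and a fresh order for each person. We should leave jittered gaps, roughly a second, to limit overlap between responses, then filter runs separately and hold out whole runs, with unseen images, for validation and testing.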